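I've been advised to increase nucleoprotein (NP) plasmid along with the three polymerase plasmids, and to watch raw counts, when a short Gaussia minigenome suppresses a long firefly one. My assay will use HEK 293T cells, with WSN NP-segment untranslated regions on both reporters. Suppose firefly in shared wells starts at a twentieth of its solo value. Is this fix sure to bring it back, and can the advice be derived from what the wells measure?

In your system, raising all four plasmids increases raw firefly and lifts the normalised ratio roughly tenfold. You can rely on improvement, but recovery is not necessarily complete.

1. Start with the source of the light. Influenza polymerase copies NP-coated reporter templates and transcribes them, and the cell makes luciferase. When both templates are present, the short one strongly suppresses the long one.

2. Name the four measurements. Let Fc and Gc be firefly and Gaussia in co-transfected wells, and Fs and Gs their signals when transfected singly.

3. Form the normalised ratio, R = (Fc/Gc)/(Fs/Gs). A value of one means that each reporter keeps the same fraction of its solo output.

4. Rearrange to get Fc = R × Fs × (Gc/Gs). A rise in R therefore means more firefly only if the other factors do not fall enough to cancel it. If R doubled while Fs fell to a quarter and Gc/Gs held steady, Fc would halve.

5. Consider what each addition does. Extra NP alone changes neither signal. Extra polymerase alone moves R towards balance but lowers raw expression, especially firefly. One possible explanation is that it leaves NP in short supply, hurting the longer RNA, which binds more. Step 4 holds whatever the cause, so Fc must be inspected directly.

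6. Build the titration accordingly. In 96-well plates, begin with 50 ng each of PB1, PB2, PA and NP plasmid and 50 ng of each reporter. Raise the four support plasmids together, equalising total DNA with pUC18. At every dose, transfect the reporters singly and together in four replicate wells, and read at 24 hours.

7. Calculate R, then compare Fc, Gc, Fs and Gs with baseline. Call a higher R a rescue only where Fc has risen, and use the four-plasmid dose that gives the highest Fc.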